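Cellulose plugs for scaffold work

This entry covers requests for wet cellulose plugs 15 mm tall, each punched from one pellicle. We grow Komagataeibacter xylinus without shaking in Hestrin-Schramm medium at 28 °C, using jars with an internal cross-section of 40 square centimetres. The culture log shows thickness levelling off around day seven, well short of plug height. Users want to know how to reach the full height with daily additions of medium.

Anchor the first pellicle in mesh fixed at the starting liquid surface. Even small feeds can submerge a floating pellicle, and its replacements pile up without bonding.

1. Select sterile woven stainless mesh of about 1 mm aperture, because cellulose must enter the openings. It fails to attach at about 0.2 mm and leaves more behind at 2 mm.
2. Secure the mesh rigidly and level, and bring inoculated medium just up to it, so that growth begins inside the weave.
3. After the pellicle appears, top-feed 4 mL daily (0.1 mL per square centimetre) to sustain growth. Never raise the mesh, since the pellicle builds upward.
4. Record thickness daily. Gains run just under 1 mm a day, so allow headspace and nearly three weeks of feeding.
5. If liquid gaps develop, inspect attachment first, since a loose pellicle can sink. Reduce feeding if pooling persists.
6. Peel, wash and section vertically to check cohesion. Accept bonded laminations and reject sliding sheets.

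Aperture and feed are approximate values, so test either side of them if conditions change.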